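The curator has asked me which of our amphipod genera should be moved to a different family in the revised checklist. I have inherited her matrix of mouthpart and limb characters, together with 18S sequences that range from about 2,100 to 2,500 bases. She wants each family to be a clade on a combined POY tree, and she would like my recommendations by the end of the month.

Ordinarily I'd submit every fragment unaligned, but then bases could shuffle to match her limb characters, even at equal costs. I could end up endorsing families that the molecules contradict.

So I'll align against secondary structure and enter the secure columns, with their gaps, as prealigned. Only ambiguous stretches stay free, one fragment each, and unrelated helices never share a fragment. Morphology can still sway those stretches, so before recommending any transfer I'll see whether the fixed columns alone support it.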